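Dear student,

Why should rare species cluster just where collectors have stopped? Often they only seem to. Rarity maps give most weight to species with small ranges, and a species recorded once is drawn with a tiny range. Sparse knowledge raises the score just as true rarity does.

Brain imagers have their own version. They estimate water movement along vessels from a left–right diffusion signal, to which nerve fibres crossing in that direction also contribute. People with more such fibres get a higher index. In each field, a high score can be earned by the wrong trait, which brings me to your thesis.

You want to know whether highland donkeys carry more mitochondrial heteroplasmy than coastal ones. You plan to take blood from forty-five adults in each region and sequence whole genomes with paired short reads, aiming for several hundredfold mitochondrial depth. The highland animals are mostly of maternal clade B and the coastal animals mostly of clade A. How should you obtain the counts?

Those clades are deeply separated, so any single reference will be closer to one population. Distance from it is your sparse collecting or your crossing fibre. Whichever population lies farther away will gain mixed sites, and you could invent an altitude effect or bury a real one. Perhaps true reads are lost where the sequences diverge, letting nuclear copies show through, though that is untested.

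The ecologists damp their weights and the imagers mask regions, but you can remove the mismatch itself. Don't trust depth, mapping quality above 30 or a 15% threshold to do it, because the inflation survives all three. Assign each donkey to a clade from a preliminary coding-region tree, keeping every sample. Find a complete reference near each clade's root, and map everyone to both in separate, identical runs to see how much the choice matters. Then take each animal's count from its own clade's reference, whichever region it lives in, before you filter outliers or compare highland with coast.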